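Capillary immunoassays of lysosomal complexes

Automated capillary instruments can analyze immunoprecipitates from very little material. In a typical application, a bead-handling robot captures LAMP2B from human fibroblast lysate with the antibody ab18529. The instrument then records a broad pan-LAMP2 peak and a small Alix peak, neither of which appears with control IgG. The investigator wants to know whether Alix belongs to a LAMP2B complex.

Before assigning Alix, run the eluate in another capillary with anti-LAMP2A ab18528. Although sold for LAMP2B, ab18529 also precipitates substantial LAMP2A, which associates with Alix and CD63. A small Alix peak may therefore come entirely from LAMP2A. IgG captures neither isoform, and the pan-LAMP2 peak merges them, so both controls look satisfactory.

If LAMP2A is present, regard the capture as mixed and repeat it in cells lacking only LAMP2A, made by targeting exon 9A. Confirm that their lysate still contains LAMP2B and Alix. Assign Alix to LAMP2B only if it persists in this precipitate and disappears when LAMP2B is removed. Loss after LAMP2A knockout indicates dependence on LAMP2A. Until those cells are available, report that Alix co-precipitated with an anti-LAMP2B antibody that also recovers LAMP2A.

The evidence for cross-reaction is qualitative and limited to one human cell line, and association between isoforms could also produce mixed capture. Test your own lot on LAMP2B-null lysate, where recovery of LAMP2A would confirm true cross-reactivity.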